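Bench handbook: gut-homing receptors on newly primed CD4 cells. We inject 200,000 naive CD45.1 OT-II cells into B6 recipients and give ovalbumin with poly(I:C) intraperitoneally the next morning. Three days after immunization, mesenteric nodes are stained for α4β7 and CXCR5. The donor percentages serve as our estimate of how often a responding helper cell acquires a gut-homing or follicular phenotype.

1. Run 5,000-, 50,000- and 200,000-cell groups with identical immunization. The two larger transfers raise the day 3 α4β7+ fraction, although competition for priming would suggest a drop.
2. Harvest on days 3 and 5. The excess is gone by day 5, so a late check alone gives false reassurance.
3. Compare mesenteric nodes, because early blood holds too few donor cells at the lowest dose.
4. Calculate high-dose minus low-dose percentage for each marker and day, with confidence intervals. This estimates the bias. Expect a positive α4β7 gap that closes, and no detectable CXCR5 gap.
5. Weigh terminal blood and, for each subset with enough events, divide donor cells per gram by donor cells in the nodes. This relative egress should be similar across doses, arguing against altered exit, though survival and tissue entry also affect it.
6. Adopt the smallest workable dose. If it is large, retain a 5,000-cell node control and label the early phenotype dose-dependent.
7. Repeat after changing receptor or immunization, since the evidence covers one combination and the mechanism is unknown.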